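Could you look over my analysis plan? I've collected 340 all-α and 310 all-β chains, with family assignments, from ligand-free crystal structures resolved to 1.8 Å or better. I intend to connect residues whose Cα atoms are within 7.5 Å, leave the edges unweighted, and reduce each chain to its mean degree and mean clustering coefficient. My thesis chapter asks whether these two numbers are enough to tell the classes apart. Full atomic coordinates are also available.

The answer depends mostly on the 7.5 Å, so vary that first. At that distance you should expect heavy overlap, which is easy to blame on the averages discarding sequence separation. Yet they distinguish the classes well near 5.5 Å. The probable explanation is that residues two and three apart in a helix still complete triangles there, while sheets have few. A longer reach gives triangles to both.

1. Set aside entire families for the final evaluation before looking at any plots.
2. Generate graphs at 5.0, 5.1 and so on to 6.0 Å, then at half-ångström intervals to 8.5 Å. Leave sequence neighbours connected.
3. For a chain with N residues and E edges, take k = 2E/N. For each residue with d neighbours and t edges among them, take 2t/[d(d−1)], assigning zero if it has fewer than two neighbours. Average these values to obtain C.
4. Regress class on k and C logistically at each cutoff, and choose by cross-validation within the training families.
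5. Evaluate that choice on the families you set aside, quoting α and β accuracy separately.
6. Show performance against cutoff in the chapter, and state how wide the good interval is. Expect it to be narrow. At 5.0 Å, degree drops to about 2–3, clustering is almost zero and the classes exchange positions.

Your full coordinates also allow a more forgiving construction. Connect residues only if they are consecutive, have a donor and acceptor within 3.8 Å, are both hydrophobic with side-chain carbons within 5.0 Å, are oppositely charged with side-chain nitrogen and oxygen within 6.0 Å, or have disulfide sulfurs within 2.2 Å. Adjust the hydrogen-bond distance first. About 3.4–5.0 Å is usable, while 3.2 Å is too strict.

Restrict any claim of overlap to the cutoffs you tried, and any claim of success to these two classes.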